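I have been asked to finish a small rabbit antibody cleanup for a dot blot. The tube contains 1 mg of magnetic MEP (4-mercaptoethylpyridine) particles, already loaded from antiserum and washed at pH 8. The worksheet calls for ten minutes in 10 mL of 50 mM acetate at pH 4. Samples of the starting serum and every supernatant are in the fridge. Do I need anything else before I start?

Weak acetate would worry me with crowded particles, around 20 mg/mL, where it can strand most of the antibody. There I would consider 0.5 M acetate before a lower pH. But 1 mg in 10 mL is only 0.1 mg/mL, so each milligram gets two hundred times as much buffer. Extra acetate would mainly risk a dirtier product. I will follow the worksheet. Since experience with these particles varies among labs, I will also assay the eluate and saved samples for IgG to confirm that what bound came off.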